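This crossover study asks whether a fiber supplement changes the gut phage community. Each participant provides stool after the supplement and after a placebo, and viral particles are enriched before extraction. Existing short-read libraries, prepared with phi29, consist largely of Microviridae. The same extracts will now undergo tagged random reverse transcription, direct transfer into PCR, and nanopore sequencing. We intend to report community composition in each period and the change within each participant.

Abundance claims will be anchored to quantitative PCR on unamplified extract, reserved beforehand and assayed for the leading Microviridae and tailed phages. Agreement between platforms will not count as validation, because both preparations may favor single-stranded DNA before it reaches a sequencer.

We expect the nanopore libraries to remain dominated by Microviridae despite having no second-strand step. Plausibly, reverse transcriptase copies the readily primed single strands, and residual tagged primer adds the other tag during PCR. We will record maximum carryover as reverse transcription primer concentration multiplied by transfer volume and divided by PCR volume. No cleanup will be introduced midway, since it could alter recovery.

Reads will be mapped to our assemblies plus a gut virus catalog that includes RNA viruses. Diet effects will be estimated within participant and workflow, by family and genome type, then again without Microviridae and Caudoviricetes.

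Support for this expectation is limited and laboratories disagree, so the first run will check it using known amounts of single- and double-stranded spike-ins.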